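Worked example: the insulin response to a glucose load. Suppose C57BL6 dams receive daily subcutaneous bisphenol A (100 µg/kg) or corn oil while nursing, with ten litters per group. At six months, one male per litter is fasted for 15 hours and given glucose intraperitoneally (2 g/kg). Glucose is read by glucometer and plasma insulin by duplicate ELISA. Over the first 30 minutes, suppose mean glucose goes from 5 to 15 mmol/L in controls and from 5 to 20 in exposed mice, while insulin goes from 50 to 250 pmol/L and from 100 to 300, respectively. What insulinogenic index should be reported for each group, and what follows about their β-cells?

I start with the insulin rise divided by the glucose rise. Both groups gain 200 pmol/L of insulin, but glucose rises by 10 mmol/L in controls and 15 in exposed mice.

Could insulin resistance be misleading me? Doubled fasting insulin at the same glucose suggests it is present. However, healthy β-cells compensate for resistance by secreting more per unit of glucose, and the reduced insulin clearance that often accompanies it would also raise the index. To explain the lower value, clearance would have to be roughly 50% faster, which fits poorly with the high fasting insulin. Allowing for resistance therefore makes the response look less adequate.

I also wonder about the secretion curve flattening between 15 and 20 mmol/L. That could account for part of the gap, so I would not equate it with an exact loss of secretory capacity. Still, exposed mice add no more insulin despite a stronger stimulus and apparently greater need.

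I would report 20 pmol/mmol for controls and 13.3 pmol/mmol for exposed mice, about a third lower, calculating it per mouse for the actual analysis. The exposed β-cells respond less per unit rise in glucose and compensate inadequately for probable insulin resistance. Whether that reflects fewer cells or a defect within each would require islet measurements.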